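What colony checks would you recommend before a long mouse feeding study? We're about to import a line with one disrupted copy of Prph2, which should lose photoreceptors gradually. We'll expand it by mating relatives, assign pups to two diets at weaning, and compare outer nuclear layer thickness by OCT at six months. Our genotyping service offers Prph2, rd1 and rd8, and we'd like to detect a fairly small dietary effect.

Add a specific test for Pde6b rd10 before expanding the line. A slowly degenerating mouse stock can carry this second, recessive allele unnoticed. That doesn't tell us whether yours does, but it is a reason to spend one extra amplicon per breeder. Homozygotes lose photoreceptors rapidly, and two carriers produce about one-quarter homozygous pups. A few landing in one diet group could swamp a small effect. Your service's rd1 assay targets exon 7 and misses rd10 in exon 13.

1. Sanger sequence Pde6b exon 13 in every breeder, reading c.1678C>T (p.R560C) on the coding strand. Breed only C/C animals. This is the step that protects the experiment.

2. If any read C/T or T/T, first try obtaining replacements that test C/C, or outcross and select offspring with your Prph2 allele and without rd10. Reexamine any existing thickness data for inflated severity. Use stored founder DNA and breeding records to work out how the allele got in.

3. If sequencing is unavailable, image pups by OCT at four and six weeks, looking for a subset with severe thinning or detachment, and retire both parents of those pups. Early imaging is a way to find homozygotes, but it won't show you which remaining mice are carriers. Waiting until six months would mean feeding and following the affected animals for the whole study.

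4. Sequence exon 13 in any unusually severe animal. If it isn't T/T, test other known alleles such as rd1. For cases still unexplained, you can sequence the whole genomes of affected and unaffected relatives at roughly 30-fold coverage. Consider both dominant and recessive inheritance, prioritize coding variants, and verify in additional mice that the candidate segregates with the severe phenotype.

With the intended Prph2 genotypes confirmed and rd1, rd8 and rd10 excluded, start the diets, and put any later import through the same panel before mating it.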